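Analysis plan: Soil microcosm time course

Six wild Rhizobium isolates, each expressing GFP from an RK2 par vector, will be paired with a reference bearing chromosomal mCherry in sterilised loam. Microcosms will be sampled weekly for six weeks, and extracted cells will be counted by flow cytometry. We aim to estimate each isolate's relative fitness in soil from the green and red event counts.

The conventional analysis treats a falling green-to-red ratio as lower fitness, but the ratio also falls when living cells lose the GFP plasmid. Some wild isolates do so readily despite par, and half retention would make an equal competitor seem twofold worse.

We will therefore assay every isolate alone, both after about 20 generations in antibiotic-free broth and in loam on each sampling date. At least 100 colonies from nonselective plates will be patched onto the vector's antibiotic. The resistant fraction from loam defines r for that date.

With r near 1, event counts will be used directly. Otherwise, we will plate the mixtures and identify marker-free colonies by strain-specific PCR. Where that is impractical, green counts will be divided by r as an approximation, since cytometry and plating need not sample identical cells. The index will be the corrected isolate-to-reference ratio divided by its starting value.

Severely unstable isolates will be retested with chromosomal GFP validated against the parent. Only declines exceeding measured loss will be reported as fitness deficits.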